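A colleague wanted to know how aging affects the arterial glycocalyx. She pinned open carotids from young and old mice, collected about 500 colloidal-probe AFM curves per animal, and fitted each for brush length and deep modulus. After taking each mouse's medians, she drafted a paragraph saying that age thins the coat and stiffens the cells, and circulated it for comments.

Both claims could arise from lost coverage alone. Excised arteries include bare cells, which the model misreads as stiff cells carrying short brushes, and medians shift as those sites multiply.

Before interpreting anything, cluster log length and log deep modulus with a two-component Gaussian mixture. Treat the long, soft component as covered. Compare ages on each mouse's covered fraction, then on its geometric mean length using only covered curves. Discard the bare lengths.

Support for these labels is still slim, so verify that the clusters are distinct and form spatial patches.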